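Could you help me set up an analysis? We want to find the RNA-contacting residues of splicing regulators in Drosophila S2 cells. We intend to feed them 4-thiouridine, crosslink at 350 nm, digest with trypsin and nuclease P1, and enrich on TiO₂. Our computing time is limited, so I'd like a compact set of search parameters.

Make room for +385.9916 Da beside the usual +306.0253 Da. P1's monophosphate products suggest that the latter would suffice. Yet in 4-thiouracil-labelled yeast, after 350 nm crosslinking, two long P1 digestions and TiO₂, the heavier, two-phosphate adduct tops the identifications. Its extra phosphate is largely on the nucleotide. Whether it also leads in fly cells is an open question, so test it before leaving it out.

1. Search with the lighter mass alone and then with both, allowing two missed cleavages and holding the false discovery rate at 1%.
2. Inspect the added matches for good fragment coverage. If the extra phosphate maps to a serine, threonine or tyrosine away from the crosslinked residue, call that a crosslinked phosphopeptide.
3. If you can't place the phosphate, compare aliquots treated with and without lambda phosphatase before enrichment. An adduct that persists while ordinary phosphopeptides decline is supported as a class, though individual sites still depend on their spectra.

Spend the computing time on +385.9916 Da if it adds credible matches, and omit it for this dataset if it adds none.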